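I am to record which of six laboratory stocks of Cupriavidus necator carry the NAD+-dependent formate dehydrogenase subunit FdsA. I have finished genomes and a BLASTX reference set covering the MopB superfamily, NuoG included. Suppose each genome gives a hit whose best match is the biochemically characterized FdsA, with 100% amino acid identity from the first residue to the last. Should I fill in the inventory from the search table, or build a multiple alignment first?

Most people would simply copy the best-match labels into the inventory, so I should ask whether anything here makes that unsafe.

Such labels can go wrong when a hit merely resembles its reference. In BLASTX surveys of prokaryotic genomes with permissive cutoffs, an apparent NuoG subunit of complex I can be named formate dehydrogenase although it lacks the metal ligand. Overall similarity cannot guarantee one particular residue. If I had hits of that kind, even high-scoring ones, I would align them all and look for cysteine or selenocysteine at the ligand position.

My six hits, though, are full length and identical to a characterized enzyme. Every residue of that enzyme is present in each of them, including the cysteine that binds the metal. An alignment could only repeat what the search table already tells me. The inventory also asks only whether each stock carries the gene, so one such hit per genome settles it.

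I will work from the search table and enter all six stocks as carrying FdsA.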